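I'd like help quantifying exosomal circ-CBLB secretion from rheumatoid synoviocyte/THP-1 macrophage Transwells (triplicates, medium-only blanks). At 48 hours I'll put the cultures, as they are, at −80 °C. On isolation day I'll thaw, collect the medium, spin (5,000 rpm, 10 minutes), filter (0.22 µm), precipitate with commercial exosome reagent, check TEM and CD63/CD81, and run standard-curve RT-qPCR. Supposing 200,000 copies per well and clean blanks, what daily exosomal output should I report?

The arithmetic tempts me to divide 200,000 by two days, but I first need to know how those copies reached the medium. Exosome precipitation was designed for fluids separated from intact cells. The reagent collects vesicles and many RNA-protein complexes indiscriminately, so it measures secretion only if the cells' contents stayed inside them until the medium was removed.

Here the cultures go to −80 °C with the cells still present and no cryoprotectant. Freezing and thawing will rupture many synoviocytes and macrophages, releasing cytoplasmic RNA, membrane fragments and vesicles from inside endosomes into the very medium being collected.

Would the cleanup remove that material? The spin will clear nuclei and large debris, but small membrane vesicles and RNA-protein complexes will pass a 0.22 µm filter and precipitate. Circular RNA resists exonucleases, so I can't count on it disappearing. TEM will show plausible vesicles, and CD63 and CD81 occur on cellular membranes as well as exosomes, so both checks could look convincing. The medium-only blanks contain no cells to break and will stay clean.

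Could the contribution be small? Cells generally retain far more of an RNA than they export in vesicles. As a rough illustration, if the secreted pool were 1% of the cellular pool, recovering just 1% of the cellular RNA would double the result. With whole cultures frozen, intracellular material could easily dominate, and I have no way to subtract it afterward.

I wouldn't report a daily exosomal output, including 100,000 copies per well per day. The result is 200,000 precipitable circ-CBLB copies per well from freeze-thawed cocultures. I'd instead collect the medium fresh at 48 hours, check viability, clear it at about 300 × g and then 2,000 × g, filter, and freeze only the cell-free supernatant. RNase treatment with and without detergent would test vesicle enclosure. Halving that new count would give average net daily accumulation from the two cell types together.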